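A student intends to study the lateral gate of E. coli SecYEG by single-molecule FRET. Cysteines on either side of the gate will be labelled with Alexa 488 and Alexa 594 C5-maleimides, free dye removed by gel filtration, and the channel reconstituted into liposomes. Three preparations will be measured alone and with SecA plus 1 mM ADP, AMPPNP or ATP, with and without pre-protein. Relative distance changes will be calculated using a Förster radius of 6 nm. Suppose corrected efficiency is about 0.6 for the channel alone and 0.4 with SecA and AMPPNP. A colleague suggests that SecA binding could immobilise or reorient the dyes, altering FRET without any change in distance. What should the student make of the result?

Transfer efficiency depends on both dye separation and the Förster radius, which contains the orientation factor κ². With a radius of 6 nm, the relation r = R₀(1/E − 1)^(1/6) gives about 5.6 nm at an efficiency of 0.6 and 6.4 nm at 0.4. The apparent increase is therefore about 0.8 nm, or 14%.

The colleague's mechanism is physically possible, so the question is how large it must be. At fixed distance, E/(1 − E) is proportional to κ². This ratio falls from 1.5 to 0.67, so κ² would have to drop 2.25-fold, from the freely rotating value of 2/3 to about 0.3. That requires substantial restriction of the dyes in a consistently unfavourable geometry. These are charged, water-soluble dyes on flexible five-carbon linkers, which usually retain considerable motion on protein surfaces. Even if one were completely fixed, a freely rotating partner would keep κ² at or above 1/3, reaching that limit only in the worst alignment. Partial hindrance by SecA could shift the distance estimate somewhat, but it is unlikely to produce the whole change.

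Donor quenching on SecA binding could also reduce the Förster radius. However, explaining the corrected efficiencies this way would require the donor quantum yield to fall by more than half, which would be conspicuous in its brightness. The planned ADP samples offer a further useful comparison, because a different efficiency with SecA still bound would argue against simple obstruction by its presence.

The student should read the result as a widening of the lateral gate when SecA binds with AMPPNP, with the dyes moving apart by roughly 0.8 nm on average. The relative change is more secure than either absolute distance, and it describes the dyes rather than the exact backbone movement. Anisotropy measurements on singly labelled channels with and without SecA would document dye mobility, but the objection does not overturn the interpretation.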